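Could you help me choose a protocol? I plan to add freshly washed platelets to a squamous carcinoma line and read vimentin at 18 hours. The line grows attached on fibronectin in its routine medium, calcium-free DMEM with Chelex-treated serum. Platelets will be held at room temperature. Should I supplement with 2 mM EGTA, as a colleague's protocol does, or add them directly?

You needn't worry about cold activating the platelets, since yours stay at room temperature.

The real question is whether the liquid could set off your stimulus before it meets its target. Standard DMEM probably does this through its 1.8 mM calcium, making cells look less responsive. There, titrated EGTA added just before platelets can help at around 2 mM, although more than 3 mM can nearly wipe out induction.

Your medium omits calcium, and Chelex strips it from the serum, so there is essentially nothing for EGTA to correct. Add the platelets directly to freshly fed cells at about 2 × 10⁷/mL, include buffer wells, and rinse them off before harvesting as planned.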